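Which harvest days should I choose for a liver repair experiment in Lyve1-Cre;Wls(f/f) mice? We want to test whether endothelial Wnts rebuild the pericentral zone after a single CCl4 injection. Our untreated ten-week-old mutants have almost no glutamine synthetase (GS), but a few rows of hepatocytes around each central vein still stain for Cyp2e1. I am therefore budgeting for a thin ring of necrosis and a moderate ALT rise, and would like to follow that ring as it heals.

**Best answer:** Change the design before choosing days, because there may be no ring to follow. Mice that already lack endothelial Wls can look like vehicle-treated mutants after one CCl4 dose, with normal ALT/AST and intact architecture, while controls develop necrosis. Cyp2e1 staining does not establish that a cell will die. Even in normal liver, the outermost positive layer or two survives. The remaining cells in your mutants might activate too little CCl4, although that idea is untested.

To study repair, injure first and delete afterwards.

1. Switch to an inducible line such as Cdh5-CreERT2;Wls(f/f), so that zonation is normal at dosing. Do not induce in advance, since deletion two weeks beforehand also protects.
2. Inject CCl4 on day 0, then give tamoxifen on three consecutive days. Handle Cre-only controls identically.
3. Include both genotypes with tamoxifen but without CCl4. Deletion itself lowers GS and Cyp2e1, so losing these markers does not prove damage.
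4. Confirm similar ALT/AST rises on day 2, backed by histology and perivenous F4/80-positive infiltrates on days 3–5. If these differ, you cannot attribute later differences solely to repair.
5. Measure GS, Cyp2e1 and E-cadherin domains around days 5, 7 and 15. Expect controls to be nearly restored in a week, and mutants still to have almost no GS, narrow Cyp2e1 and perivenous E-cadherin on day 15. E-cadherin normally spreads on days 2–5, so only persistence counts.

The evidence for protection comes from few animals and does not exclude slight or brief damage. You can check your colony with a small pilot that includes a bleed before day 2. Other zonation mutants can have reduced or unchanged injury, so measure it afresh in any new line. Finally, Cdh5-CreERT2 acts broadly in endothelium and cannot tell you whether sinusoids or central veins supply the relevant Wnts.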